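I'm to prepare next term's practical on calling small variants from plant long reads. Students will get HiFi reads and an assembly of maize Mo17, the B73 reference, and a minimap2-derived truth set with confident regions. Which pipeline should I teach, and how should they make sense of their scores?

Most students will grab Winnowmap2 for the repeats and trust anything inside the confident regions. I'll start them on minimap2, which ties it in diploid humans and earns higher F1 in plants against minimap2-derived truth.

They'll still meet false calls, because Mo17 reads with no one-to-one home in B73 settle inside scored regions. So I'll have them simulate reads from the assembly and extract those originating mostly in one-to-one sequence. They'll map both sets genome-wide, call, and score one chromosome. If precision rebounds with the extracted reads, they should diagnose mismapping.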